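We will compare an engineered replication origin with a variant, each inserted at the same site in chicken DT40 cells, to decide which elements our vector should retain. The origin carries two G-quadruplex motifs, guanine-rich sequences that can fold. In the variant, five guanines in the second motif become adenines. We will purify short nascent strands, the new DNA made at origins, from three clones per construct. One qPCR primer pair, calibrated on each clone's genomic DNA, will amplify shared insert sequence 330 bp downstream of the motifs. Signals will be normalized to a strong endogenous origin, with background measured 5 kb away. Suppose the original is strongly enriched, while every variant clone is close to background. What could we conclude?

A drop in qPCR signal could simply mean that the variant amplifies badly or is present in fewer copies. Here the amplicon lies in shared sequence, and calibration on each clone's genomic DNA corrects for copy number and amplification. The common insertion site, three clones and endogenous origin also make position effects or failed preparations poor explanations.

What survives purification matters more. Nascent strands are usually enriched with lambda exonuclease, which digests broken DNA from its 5′ end but spares RNA-primed strands. It can also stall at folded quadruplexes, leaving the DNA downstream intact. If that enzyme is used here, broken fragments of the original could retain the amplicon while those of the variant are digested. Background measured 5 kb away would not capture this. The variant still has one motif yet gives almost no signal, which makes the artifact less likely, although two motifs could protect better than one.

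Size selection also discards information. A strand 1 to 2 kb long, growing in both directions, reaches roughly 500 to 1,000 bases either side of its start. If the mutation moved initiation by a hundred bases, the amplicon would probably still be covered. If initiation moved several hundred bases upstream or spread over a broad zone, strands could exceed the size cutoff before reaching it. An active origin could then look silent, and extra clones would all repeat the same misleading result.

Even a true loss would not isolate folding as the cause, since five substitutions can also alter protein binding or nucleosome placement. That limits the mechanistic claim, but does not affect which sequence to keep.

My reading is that those guanines are needed for strong nascent-strand enrichment at this position, probably because they support efficient local initiation, so the vector should retain the second motif. Before calling the variant inactive, I would test flanking amplicons on both sides and confirm that the original's signal disappears when RNA primers are removed before digestion.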